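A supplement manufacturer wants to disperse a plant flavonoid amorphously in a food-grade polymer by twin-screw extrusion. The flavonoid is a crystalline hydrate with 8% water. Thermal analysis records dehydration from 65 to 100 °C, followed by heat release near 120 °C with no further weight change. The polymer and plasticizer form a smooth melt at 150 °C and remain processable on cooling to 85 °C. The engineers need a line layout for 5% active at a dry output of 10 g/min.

Start by reading the thermal events as a likely sequence: the hydrate becomes a disordered solid, which then becomes an anhydrous crystal. The intermediate has two competing fates. It can dissolve into polymer with rate constant d or recrystallize with rate constant c. In a simple first-order picture, the fraction captured is d / (d + c).

In a warming powder blend, the intermediate forms among unmelted grains. Thus d is nearly zero while c rises, and little is captured.

To raise d, melt polymer and plasticizer beforehand, upstream at 150 °C. To keep c small, cool that melt to about 85 °C before it meets the flavonoid. To make d large as soon as disorder appears, feed the intact hydrate through its own port directly ahead of a 90° kneading block. Correcting for water gives 10 × 0.05 / (1 − 0.08) = 0.54 g/min of hydrate, alongside 9.5 g/min of carrier.

This argument gives the layout without guaranteeing success for a flavonoid. Verify it by putting the anhydrous form through the same process and searching both extrudates for crystals with polarized light microscopy.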